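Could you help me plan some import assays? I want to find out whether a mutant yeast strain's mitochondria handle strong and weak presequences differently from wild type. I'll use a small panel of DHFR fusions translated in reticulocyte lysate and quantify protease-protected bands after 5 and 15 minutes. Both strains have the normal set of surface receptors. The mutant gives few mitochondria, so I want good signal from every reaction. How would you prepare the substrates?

Most people would first precipitate the whole panel with ammonium sulfate and dissolve it in 8 M urea, hoping for stronger bands. That would undermine your comparison. The treatment reduces import with the strong Oxa1 and Su9 presequences but boosts it with weak Atp5, leaving Oxa1 with no advantage over Atp5. You could lose the wild-type contrast against which you mean to judge the mutant. Why the strong ones suffer remains uncertain, and other presequences could go either way.

Keep each fusion in its lysate instead. For both strains, warm 50 µg of mitochondria for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH, then add 1% lysate last. Stop and digest with proteinase K as usual, including input lanes and controls without membrane potential.

Reserve denaturation for a separate job where only yield counts, and then only if equal inputs from one translation, tested side by side, show a gain. For this panel, leave everything untreated, including the faintest construct.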